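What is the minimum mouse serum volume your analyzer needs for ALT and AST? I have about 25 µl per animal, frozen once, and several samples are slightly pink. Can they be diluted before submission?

I can't confirm the minimum for a particular facility's analyzer, but 25 µl is often enough for ALT and AST after dilution. Each test typically uses 2 to 15 µl, while the cup needs another 30 to 100 µl of dead volume, so many labs request 50 to 100 µl.

Ask the lab for its total volume with microcups, its lower quantification limit and its hemolysis cutoff. Ideally, submit the serum neat and let them dilute it. If they want you to do it:

- Mix 20 µl serum with 60 µl of 0.9% saline on the day of analysis, giving 80 µl at a fourfold dilution.
- Dilute less if their minimum allows. Normal mouse ALT is roughly 20 to 60 U/L, so a fourfold dilution brings healthy animals close to the quantification limit.
- Flag samples from liver injury experiments, which may need tenfold to fiftyfold dilution, since you may have too little for a rerun.
- Label the dilution factor and agree on who will correct the results.

One freeze is generally acceptable, particularly at minus 80 °C. ALT loses activity faster at minus 20 °C. Thaw on ice, mix gently, spin out any fibrin and avoid refreezing. If the samples need shipping, send them undiluted on dry ice.

The pink color indicates hemolysis, which raises AST considerably more than ALT. Dilution won't remove that bias, because the red cell enzyme is diluted along with everything else. Submit those samples anyway, mark them, rely mainly on their ALT, and check whether excluding them changes your conclusion.

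If volume is still limiting, prioritize ALT, or use a kinetic microplate assay, which typically takes 5 to 20 µl per well. Running spare mouse serum neat and diluted first will confirm recovery before you commit the study samples.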